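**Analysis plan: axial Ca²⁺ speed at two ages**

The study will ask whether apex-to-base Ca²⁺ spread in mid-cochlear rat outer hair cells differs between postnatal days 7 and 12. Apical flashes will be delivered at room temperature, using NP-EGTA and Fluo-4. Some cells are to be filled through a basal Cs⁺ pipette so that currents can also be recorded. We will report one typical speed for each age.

The primary analysis will use only intact cells loaded with the AM esters of both reagents. Whole-cell loading slows apex-to-base spread in these cells roughly threefold by comparison, so pooling would lower the estimates and could create a false age difference. Patched cells will be tabulated separately.

Speed will be the slope of front position against time on ΔF/F₀ maps. Flashes producing plateaus will be weakened, with speed reported against amplitude if it changes. We will prepare unpatched, AM-loaded cells at both ages and base the age comparison on them.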